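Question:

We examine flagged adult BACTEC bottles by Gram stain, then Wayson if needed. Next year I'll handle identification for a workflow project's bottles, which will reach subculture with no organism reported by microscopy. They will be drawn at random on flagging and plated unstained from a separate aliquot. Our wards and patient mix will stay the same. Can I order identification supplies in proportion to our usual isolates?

Best answer: A shift in the patients served would spoil last year's figures, but yours aren't changing.

A subset with no microscopic finding does sound like the residue of two similar tests, where organisms that defeat their common step pile up. When flagged bottles have actually been read as negative on both Gram and Wayson, that happens: roughly half of what grows is yeast, mostly Candida albicans, and prevalence is a poor guide.

That enrichment requires visibility to decide which bottles enter the subset. Yours enter by lottery before anyone looks, so an inconspicuous yeast has the same chance of selection as an obvious staphylococcus. Apart from sampling variation, they will mirror your flagged bottles generally. Multiply the expected number of growing project bottles by each group's usual share, and order with your normal margin.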